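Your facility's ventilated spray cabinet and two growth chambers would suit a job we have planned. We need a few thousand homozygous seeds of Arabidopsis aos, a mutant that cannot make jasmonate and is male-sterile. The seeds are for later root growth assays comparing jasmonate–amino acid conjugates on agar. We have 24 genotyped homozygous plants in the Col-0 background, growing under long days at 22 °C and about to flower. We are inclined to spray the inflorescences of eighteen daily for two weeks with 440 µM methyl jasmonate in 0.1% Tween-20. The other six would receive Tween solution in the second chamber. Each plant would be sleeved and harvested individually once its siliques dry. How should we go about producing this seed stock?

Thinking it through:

Your mutant lacks allene oxide synthase, an early enzyme in jasmonate production, but its response machinery is intact. Applied methyl jasmonate is hydrolysed and converted to active jasmonoyl-isoleucine downstream of that block, restoring filament elongation, pollen maturation and anther opening. Your 440 µM is about 0.01%, a suitable dose. Buds respond only during a short window before opening, but daily spraying catches successive buds as they reach it.

Yield could be limiting, since only flowers rescued during that fortnight will set seed. Yet even a modest ten siliques per plant, with thirty seeds each, would give 5,400 seeds from eighteen plants. Two weeks of flowering should comfortably allow that.

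Stray pollen deserves a thought, because male-sterile flowers are open to outcrossing. Arabidopsis pollen travels poorly through air, however, and rescued flowers pollinate themselves. Any crossing among your homozygotes still gives homozygotes, while sleeves and individual harvests keep seed lots apart. The six Tween-only plants will reveal unexpected fertility, and their separate chamber keeps vapour from the treated plants from rescuing them.

Carryover into the root assays also seems unlikely to matter. The spray does not repair the gene, so the seedlings will remain unable to make jasmonate. Methyl jasmonate evaporates and is metabolized while the seeds mature and dry, and any trace remaining would be shared across all the conjugate treatments drawn from that stock.

I am confident your plan should supply the seed you need, so go ahead with it. Spray the eighteen plants' inflorescences daily in the cabinet for two weeks, keep the six controls in the second chamber, and sleeve and harvest each plant once its siliques are dry.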